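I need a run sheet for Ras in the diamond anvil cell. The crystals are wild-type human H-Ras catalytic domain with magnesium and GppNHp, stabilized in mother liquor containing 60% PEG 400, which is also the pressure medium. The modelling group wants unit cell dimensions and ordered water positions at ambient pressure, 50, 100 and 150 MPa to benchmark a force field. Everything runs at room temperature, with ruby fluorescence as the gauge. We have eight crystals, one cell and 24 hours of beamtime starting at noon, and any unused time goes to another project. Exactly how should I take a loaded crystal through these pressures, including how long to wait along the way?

The weakest number in this benchmark is likely to be the pressure. Ruby shifts only about 0.018 nm per 50 MPa, and one degree of warming mimics nearly 20 MPa. Hutch drift between noon and night could therefore counterfeit a whole step. An unpressurized ruby at the cell's temperature removes most of that error, although uncertainty of around 10 to 20 MPa may remain.

The medium is not a serious objection. Aqueous 60% PEG 400 stays liquid and hydrostatic over this range, and the crystals are already stabilized in it. Unfolding at 150 MPa is unlikely, and GppNHp hydrolysis should be negligible during a run.

Waiting deserves an estimate, because pressure arrives almost instantly while solvent redistributes more slowly. Even with a hindered diffusion coefficient of ten square micrometres per second, PEG covers a 50 micrometre half-thickness in about four minutes. Water exchange, switch-region motions and dissipation of compression heat should be faster. Fifteen minutes reasonably covers these processes and initial gasket settling, and nothing stated justifies holds of hours.

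Radiation damage is the more credible confounder. At room temperature it can expand the lattice and erase ordered waters, and in an ascending series it accumulates with pressure. A low dose and a closing ambient dataset address this, with the latter also exposing irreversible change. Three crystals provide replication and, differently oriented, offset the cell's restricted aperture.

Collect at ambient, 50, 100 and 150 MPa, then ambient again, ramping at about 10 MPa per minute and waiting 15 minutes after each change. Read pressure before and after each dataset against an unpressurized ruby on the cell body. Keep each crystal's total dose below about 100 kGy. Run three differently oriented crystals, roughly three hours each, and release the remaining time. I am fairly confident these waits suffice.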